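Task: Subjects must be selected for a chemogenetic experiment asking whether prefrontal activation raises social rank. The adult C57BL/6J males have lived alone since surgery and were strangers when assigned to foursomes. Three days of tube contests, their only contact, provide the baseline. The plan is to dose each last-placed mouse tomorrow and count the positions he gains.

Risk: He may climb without treatment. Males acquainted only through the tube often reverse outcomes over the first week, and whoever is last can only move upward. Ordinary reshuffling would then resemble a drug effect.

Action: Postpone dosing and provide the territorial experience that is probably missing. Within age- and weight-matched foursomes, pair all males in both opponents' home cages, for 30 to 60 minutes per encounter under dim red light. Calculate each male's proportion of the pair's time spent fleeing, avoiding, curling up and fending upright. A high proportion identifies likely subordinates better than aggression or weight does.

Rebuild the baseline over at least seven days, with a tube round robin and its reverse-order repeat each day.

Release criterion: Dose only after four round robins with identical ranks and stability above simulated random contests. A steady leader does not guarantee a steady last place, so examine your intended subject's record. This preparation has mixed support across laboratories, so confirm that ranks persist in your vehicle-treated groups.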